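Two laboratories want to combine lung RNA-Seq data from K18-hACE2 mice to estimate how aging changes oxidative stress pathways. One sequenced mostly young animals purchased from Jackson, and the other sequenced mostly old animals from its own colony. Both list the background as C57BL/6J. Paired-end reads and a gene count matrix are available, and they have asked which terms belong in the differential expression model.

The model follows from what each mouse inherited. The founders were C57BL/6J × SJL/J, so either source may carry deleted or intact copies of the redox gene Nnt. Genotype could therefore masquerade as age.

Both alleles are transcribed, so gene totals cannot separate them. Both contain exon 2, but only the intact allele contains exon 9. Take these exons from a full-length transcript, confirming that the latter lies within the deletion. Because the reference genome is C57BL/6J, search raw reads, counting each pair once if either mate has an exact 31-base match.

Clear support for both exons identifies a carrier. If similarly prepared carriers have an exon 9 to exon 2 ratio r, a heterozygote with n exon 2 pairs should yield roughly E = n × r / 2 exon 9 pairs. Zero thus indicates homozygous deletion only when E comfortably exceeds five. PCR settles weaker calls and zygosity.

Tabulate every animal's call against age and laboratory. Add genotype to those terms if it varies independently, and otherwise report the confounding.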